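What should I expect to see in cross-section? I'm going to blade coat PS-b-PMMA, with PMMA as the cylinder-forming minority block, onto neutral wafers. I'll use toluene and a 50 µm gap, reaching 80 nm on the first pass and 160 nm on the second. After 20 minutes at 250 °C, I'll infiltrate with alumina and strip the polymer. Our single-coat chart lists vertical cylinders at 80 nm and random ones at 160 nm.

Your thicknesses add, which suggests that the first deposit survives beneath the second. Heating such a stack starts a race between rearrangement over short distances and mixing over longer ones. The short-range process tends to win, and what it builds can hold back the other.

In your film, those processes are domain formation within each coat and diffusion between coats. The relevant chart entry is therefore 80 nm, and reading off the total would lead you to expect too much disorder.

Expect vertical cylinders through the full depth, quite possibly without a seam. Two coats can order differently from one equally thick coat, so predict from the individual layer and then ask how the layers connect. Here they probably order separately, line up and fuse, though that early stage is inferred. The joining needs checking for each polymer, since PS cylinders lie flat when double coated.

To follow it in yours, quench double coats and single 160 nm coats below the glass transition after about 5, 60, 300 and 1200 seconds. Compare their cross-sections, in which the difference should still be present at the last time point.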